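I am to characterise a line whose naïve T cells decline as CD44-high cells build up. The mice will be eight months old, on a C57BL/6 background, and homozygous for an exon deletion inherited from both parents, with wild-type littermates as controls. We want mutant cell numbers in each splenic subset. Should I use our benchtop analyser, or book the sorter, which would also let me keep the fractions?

A subset that flourishes amid general decline makes me wonder whose descendants it contains. Where a damaging alteration spares a few cells, those can outgrow the rest. In CD4-Cre knockouts, undeleted cells can fill the CD44-high pool of either lineage and pass for mutant memory cells, so there I would need sorted fractions to genotype.

But that takeover needs founders with an intact gene. These mice have lacked the exon on both chromosomes since fertilisation, and there is no recombination step for a thymocyte to miss. Every T cell is mutant, so recovering fractions would add nothing to the count.

I'll use the analyser, stain for CD3, CD4, CD8, CD44 and CD62L, add counting beads, and report each subset as mutant cells per spleen.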